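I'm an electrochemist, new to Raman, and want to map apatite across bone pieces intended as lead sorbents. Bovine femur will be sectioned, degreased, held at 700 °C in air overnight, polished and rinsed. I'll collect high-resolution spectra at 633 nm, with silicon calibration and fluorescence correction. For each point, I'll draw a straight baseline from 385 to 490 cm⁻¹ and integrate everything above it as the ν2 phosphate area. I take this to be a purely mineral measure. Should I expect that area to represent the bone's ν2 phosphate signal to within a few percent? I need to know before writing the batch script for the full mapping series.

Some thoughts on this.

The ν2 phosphate components of apatite lie near 430 and 450 cm⁻¹, so the window contains them. What I need to decide is whether anything else rises above that straight line, or whether its endpoints sit on real signal.

In intact bone I would worry about collagen, whose weak bands could add area or lift the anchors, and which fluorescence correction would leave behind. But these sections spend a night at 700 °C in air, which should burn out the organic matrix. Residual char is unlikely if they come out white throughout. Heating also grows the crystals and removes much of the carbonate, sharpening the bands, so both anchors should sit well out on the tails. The small clipped fraction should be similar from point to point.

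Could firing introduce something new? Any lime would turn into calcium hydroxide or calcite during rinsing and air exposure, but their nearest bands, around 357 and 282 cm⁻¹, fall outside the window. Tricalcium phosphate would overlap, though I expect little from mature bovine bone at this temperature. Trace metal luminescence is possible, but the window spans only about 649 to 653 nm, so broad emission should be nearly straight across it, and I have no particular reason to expect a strong narrow line there.

Between map points, focus, porosity and crystal orientation will vary. Those change the actual ν2 intensity collected, so they matter for converting area into apatite concentration, but the integral still measures that signal faithfully.

I therefore expect, with fairly good confidence, that the area is a mineral measure representing ν2 to within a few percent, given adequate counts. I would write the batch script as planned, averaging several channels at each endpoint so that noise doesn't tilt the baseline.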